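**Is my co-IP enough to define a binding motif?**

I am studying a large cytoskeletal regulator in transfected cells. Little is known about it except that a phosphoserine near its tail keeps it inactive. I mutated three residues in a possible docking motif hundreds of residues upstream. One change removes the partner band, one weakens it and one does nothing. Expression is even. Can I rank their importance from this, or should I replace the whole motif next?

**Best answer**

Spend your next cloning round on that tail serine. Change it to alanine in wild type and all three mutants, checking its number in your isoform, so that you have eight constructs.

Distant substitutions can increase inhibitory phosphorylation, so your ranking might reflect how firmly each mutant is switched off. Replacing the whole motif would carry the same ambiguity. GEF-H1 behaves this way: S399A raises S886 phosphorylation and loses IKKε binding, which adding S886A restores. Whether many proteins do so is unclear.

Precipitate all eight side by side. Blot for bait, partner and the tail phosphoserine, whose signal should vanish in the tail mutants. Express everything per unit of precipitated bait. Your originals get compared with wild type, but the doubles get compared with the tail-only mutant, since that change alone may boost binding.

More phosphorylation plus rescue means the residue probably works through regulation, though its neighbours could still make contacts. Partial rescue could mean both roles. No rescue suggests a contact or misfolding. Finally, try another partner for selectivity, and test signalling separately.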